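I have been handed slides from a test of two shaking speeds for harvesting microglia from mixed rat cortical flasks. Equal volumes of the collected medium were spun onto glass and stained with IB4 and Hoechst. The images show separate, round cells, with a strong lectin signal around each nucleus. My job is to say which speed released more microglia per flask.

I first ask whether this stain could be leaving cells out. That would worry me in the parent flasks, where ramified microglia can be lost against astrocytes and I would need Iba1 or CD11b for a total. These slides hold only the released cells, though, and each nucleus has strong lectin staining around it, so none is escaping detection. I will count IB4-positive cells in random fields at one threshold, scale by deposit area and the fraction of medium loaded, and compare yields per flask. The existing stain is enough.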